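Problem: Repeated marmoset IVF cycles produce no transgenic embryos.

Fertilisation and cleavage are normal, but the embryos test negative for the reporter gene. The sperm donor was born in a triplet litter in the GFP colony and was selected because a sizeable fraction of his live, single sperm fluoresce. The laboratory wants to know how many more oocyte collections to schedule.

Schedule none until the donor is confirmed as a carrier. A male with a transgenic littermate can have fluorescent sperm without inheriting the gene, though how commonly is unknown. Sibling-derived cells can make his blood PCR-positive too.

Run transgene PCR on his sperm with positive and negative controls. Also test skin fibroblasts, including a host-gene control, after depleting blood cells by freezing, thawing and reculturing for at least five days. Continue if both are positive, and replace him if both are negative. Recheck unclear results on purified sperm.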